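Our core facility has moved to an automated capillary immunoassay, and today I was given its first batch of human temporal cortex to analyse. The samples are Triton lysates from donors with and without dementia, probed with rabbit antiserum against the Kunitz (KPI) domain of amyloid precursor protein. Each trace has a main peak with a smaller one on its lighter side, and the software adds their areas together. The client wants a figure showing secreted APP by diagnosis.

I should integrate only the heavier peak, once I have matched it to cleavage-specific antibodies, and label it APP-KPI immunoreactivity. On cortex blots, anti-KPI can show an extra band near 100 kDa that antibodies to the secreted fragments sAPPα and sAPPβ both miss. It might be immature APP or APLP2, and the software's total would include all of it.

That observation rests on one antiserum and a few extracts, and apparent masses shift in capillaries, so I must make my own assignment. I will run pooled lysate with anti-KPI, anti-sAPPα and anti-sAPPβ in neighbouring capillaries. My reference is the heavier sAPP signal, since the lighter comes from APP695, which has no KPI domain. While still blinded, I will set the boundary at the valley between the KPI peaks, write a rule for merged peaks, and log the smaller area as unidentified.

Even the correct peak can hold full-length APP, because Triton dissolves membranes and cleavage removes only about 5–10 kDa. The client's secretion figure therefore has to come from the heavier sAPPα and sAPPβ peaks.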